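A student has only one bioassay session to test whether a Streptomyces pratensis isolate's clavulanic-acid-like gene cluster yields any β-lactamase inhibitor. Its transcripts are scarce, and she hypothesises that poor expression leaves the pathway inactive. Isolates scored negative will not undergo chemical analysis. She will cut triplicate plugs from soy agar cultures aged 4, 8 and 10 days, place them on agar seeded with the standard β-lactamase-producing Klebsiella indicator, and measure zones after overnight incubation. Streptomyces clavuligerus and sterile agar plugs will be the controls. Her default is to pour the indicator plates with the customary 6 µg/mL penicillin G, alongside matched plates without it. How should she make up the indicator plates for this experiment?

A zone in this assay appears where enough penicillin survives to stop the Klebsiella growing. It therefore requires both an inhibitor from the plug and sufficient antibiotic in the surrounding agar.

An unrelated antibiotic could also produce a zone, but the penicillin-free plates reveal that. Sterile plugs cover effects of the medium, and three culture ages reduce the chance of missing transient production. The more costly error is a false negative, because it ends the investigation and would appear to confirm poor expression.

Scarce transcripts suggest that any inhibitor will be present in small amounts. At only 6 µg/mL penicillin, the indicator's β-lactamase must be strongly suppressed before growth stops, so partial inhibition could leave no zone. In addition, many streptomycetes secrete their own β-lactamases, and a plug carries both live mycelium and days of accumulated enzyme. If this isolate does so, it could deplete penicillin in the narrow ring where a weak zone would form. Neither risk is excluded by S. clavuligerus, which is a strong producer and could give a clear zone under conditions that miss a weak one.

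More penicillin should help in both cases, by leaving more drug near the plug and reducing the inhibition needed. The limit is the concentration that suppresses the lawn unaided. That limit is not given, and one session leaves no chance to adjust, so a short series is safer than a single higher dose.

She should pour matched seeded plates at 0, 6, about 20 and about 60 µg/mL penicillin G, with triplicate plugs of each age and both controls at every level. She should then score the isolate at the highest concentration that supports an even lawn around the sterile plugs, sending it for chemical analysis if its zones are reproducibly larger than those without penicillin.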